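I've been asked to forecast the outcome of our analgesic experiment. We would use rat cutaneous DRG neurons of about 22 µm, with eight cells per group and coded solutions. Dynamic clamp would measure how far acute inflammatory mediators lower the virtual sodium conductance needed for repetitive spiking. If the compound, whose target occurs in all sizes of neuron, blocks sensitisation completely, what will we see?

My whole signal is the movement of the controls. If controls begin beside their final value, then perfect protection and no protection look almost alike.

Our small cells are in that position, being nearly repetitive at rest. I expect vehicle to shift them only about 0.05 nS/pF, so we would probably miss even complete block and shelve a working compound.

I'll propose neurons above 30 µm, which start higher, finish at a similar level and give roughly four times the signal. Even there, eight per group detects only about 70% block or more, and the estimates are rough enough to need a pilot. I'll find each threshold from −65 mV at that condition's own rheobase. Cells that turn repetitive on mediators alone will count as zero, so I'll compare absolute drops, allowing for baseline, and avoid log ratios.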